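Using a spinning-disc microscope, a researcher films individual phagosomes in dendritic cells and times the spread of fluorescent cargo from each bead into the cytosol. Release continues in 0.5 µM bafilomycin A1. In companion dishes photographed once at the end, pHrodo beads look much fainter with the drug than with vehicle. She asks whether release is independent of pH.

1. Which detail limits the interpretation?

The pHrodo images lack a starting value. Faint phagosomes may still have acidified enough for release, so at most strong acidification appears unnecessary.

2. What should she measure?

Experience with bafilomycin is mixed, so she should film pHrodo from uptake onwards and divide the drug-treated rise by the vehicle rise. A positive fraction indicates remaining acidification.

3. What would support independence?

Release must also survive verified neutralisation with ammonium chloride, maintained at the minimum effective dose. A block could reflect either lost acidity or side effects such as swelling.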